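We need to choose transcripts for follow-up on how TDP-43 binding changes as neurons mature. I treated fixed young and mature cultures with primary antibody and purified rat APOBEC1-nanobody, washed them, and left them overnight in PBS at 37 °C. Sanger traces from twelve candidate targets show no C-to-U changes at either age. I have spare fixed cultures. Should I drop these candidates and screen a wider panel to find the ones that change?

An edit records binding only when the enzyme is active, and purified APOBEC1-nanobody needs both low salt and warmth. It typically manages about 25% editing on test RNA overnight, with nothing visible at 75 mM NaCl or 25 °C. PBS contains about 137 mM NaCl, so a wider panel would probably be blank too. Keep your candidates.

Not every lab sees the same sensitivity, so first assay your batch at 20, 50, 75 and 150 mM NaCl, counting storage-buffer salt. Use 1.2 µM enzyme and 0.1 µM test RNA for 16 hours at 37 °C, with a no-enzyme control.

Then bind about 1 µg/mL fusion to antibody-treated spare cultures and wash in ice-cold PBS, which pauses editing reversibly. Rinse twice with cold 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 20 mM NaCl. Incubate in that buffer overnight at 37 °C, treating both ages identically.

Sequence deeply, keep clusters shared by three replicates per age, and subtract buffer-only clusters. Compare ages only after confirming that known TDP-43 sites are enriched over a no-primary control.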